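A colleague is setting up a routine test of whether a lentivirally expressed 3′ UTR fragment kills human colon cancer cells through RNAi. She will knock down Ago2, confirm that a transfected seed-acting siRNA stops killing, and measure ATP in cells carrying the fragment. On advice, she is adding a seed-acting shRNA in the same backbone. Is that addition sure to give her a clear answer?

No, but she needs it. In human colon cancer cells, losing Ago2 stops transfected seed-acting siRNAs from killing while lentiviral shRNAs go on killing. Her original design could therefore have declared the fragment RNAi-independent without grounds. The shRNA exposes that weakness, although it is an imperfect stand-in, because even identically delivered shRNAs can differ in which Argonautes they need.

She should run the fragment against empty vector and the shRNA against a scrambled hairpin, each with Ago2 and control knockdown, and confirm depletion by western blot. Since results differ between labs, she should also check her own cells with one guide supplied as both siRNA and shRNA, alongside seed mutants. Seed-dependent killing by the hairpin after knockdown would show that depleting Ago2 cannot exclude RNAi there.

Rescue of the fragment would support RNAi. A failed rescue counts against RNAi only if the shRNA is rescued too. She should be ready for both to stay toxic, and in that case report the fragment's mechanism as unresolved.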